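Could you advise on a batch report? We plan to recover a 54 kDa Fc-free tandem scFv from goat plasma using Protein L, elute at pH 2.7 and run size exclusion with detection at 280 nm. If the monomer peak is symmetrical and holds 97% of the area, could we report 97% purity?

That figure assigns identity by elution time alone, and a detector adds together whatever arrives together. In anion-exchange analysis of arginine, even water from unwashed glass vials gives a peak that gets counted as arginine.

Your unwanted contribution would come from the goat, making 97% too high. With bovine plasma, Protein L eluates can contain IgG, albumin–product complexes and roughly 50 kDa kappa chains that coelute with monomer, although charts predict no bovine binding. For goats, this is a suspicion to test.

Assay the eluate for goat IgG by ELISA. If it is present, use Protein G before sizing and save the flow-through, where your Fc-free fragment should be. Then silver-stain the peak fractions with and without reduction. A 50 kDa band dropping to 25 kDa would suggest light chains. Until then, report only peak area.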